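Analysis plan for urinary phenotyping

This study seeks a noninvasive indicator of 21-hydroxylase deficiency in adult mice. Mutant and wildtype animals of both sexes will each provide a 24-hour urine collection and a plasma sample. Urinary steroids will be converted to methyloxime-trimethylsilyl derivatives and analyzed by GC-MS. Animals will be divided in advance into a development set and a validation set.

The primary analyte for both sexes will be tetrahydroprogesterone hydroxylated at three further sites, provisionally 6, 11 and 16. Affected mice accumulate progesterone and hydroxylate it beyond what human metabolism predicts, so a panel chosen by analogy could omit this compound.

Development samples will be recorded in full scan, with genotypes contrasted within sex and unmatched peaks retained. Candidates must be enriched in mutants and consistent with a parent mass of 366. The calculated derivative mass of 683 and fragments at m/z 652 and 562 will guide the search. Complete spectra and retention indices will be reviewed to rule out isomeric tetrahydrocortisol. Observed ions will serve as quantifier and qualifier. Unless a reference standard is available, reporting will be semiquantitative and the assignment tentative.

Tetrahydrocorticosterone will be a secondary analyte in females alone, because males lack detectable amounts regardless of genotype. Simpler progesterone metabolites will be exploratory.

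Sex-specific thresholds will be locked, applied to the validation set and compared with plasma progesterone. This check is required because existing evidence is confined to one line and age, and diagnostic accuracy is unknown.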